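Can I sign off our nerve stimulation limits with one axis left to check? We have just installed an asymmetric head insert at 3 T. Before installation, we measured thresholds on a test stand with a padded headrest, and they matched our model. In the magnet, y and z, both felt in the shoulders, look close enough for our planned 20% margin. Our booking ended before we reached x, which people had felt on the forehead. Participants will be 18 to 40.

Carrying one margin across all axes is the usual shortcut, but it assumes they respond alike to changes in setup. The facial axis is much more sensitive to head depth, gaining roughly 20 mT/m per centimeter footward, and it rises most with age. Shallow placement or older volunteers can inflate x while y and z look acceptable. Its scanner threshold could be a third or more lower, whatever the model says. Those sizes rest on one coil, so measure yours.

Book another block for x with 20–30 people spanning 18 to 40. Use the real RF coil, fully inserted, and measure the glabella-to-isocenter distance on localizers. Find first sensation at several rise times, then repeat 2 and 4 cm farther out.

Keeping nonresponders, fit logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ, with zero-to-peak rise time τ, amplitude G, and mean-centered age and offset as φₖ. Solve for G at logit(P) = 0 for your youngest users at full depth. Half will feel that amplitude, so apply your margin from there.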